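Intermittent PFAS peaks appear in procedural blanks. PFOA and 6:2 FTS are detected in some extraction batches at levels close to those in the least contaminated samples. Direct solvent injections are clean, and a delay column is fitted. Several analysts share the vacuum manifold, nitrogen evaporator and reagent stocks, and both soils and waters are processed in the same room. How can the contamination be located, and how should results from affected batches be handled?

The source is most likely in sample preparation, with carryover from contaminated soils on the shared manifold or evaporator needles the leading suspect. Next come shared reagents, then particular lots of cartridges or tubes.

First compare affected batches by analyst, lot, manifold position and preceding samples. Then run staged blanks: solvent evaporated alone, solvent passed through the manifold, a cartridge eluate, and each reagent concentrated at method volumes. Use at least three of each, ideally just after a dirty batch, because the problem is intermittent. The first added step that produces peaks locates the source.

Replace manifold valves and liners with disposable polypropylene, remove PTFE parts, and clean needles with ammoniated methanol between batches. Replace suspect reagents and give each analyst their own aliquots. If nothing stands out, dedicate separate equipment to waters and run three blanks per batch.

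For affected batches, assess each analyte against the highest blank. Results above ten times that level can normally stand, as can nondetects. Re-extract the others where possible, or flag them as possibly biased high, reporting those near the blank as below a raised reporting limit. Don't subtract blanks, since the contamination varies, and review any results already issued.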